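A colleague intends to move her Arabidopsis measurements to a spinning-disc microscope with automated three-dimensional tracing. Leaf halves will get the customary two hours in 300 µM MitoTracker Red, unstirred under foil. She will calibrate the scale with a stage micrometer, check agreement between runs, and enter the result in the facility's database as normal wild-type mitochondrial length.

Run as written, this would put an overestimate in the database. Leaves prepared this way show longer mitochondria than unstained reporter leaves, for reasons still unresolved. Calibration checks the microscope's scale, and agreement between runs checks repeatability, but neither exposes a bias introduced during preparation.

She can keep the instrument and software. The samples should come from plants expressing a mitochondrial marker such as SHMT-roGFP2, with no dye or preliminary soak, and with each leaf mounted and imaged in under four minutes. I recommend approving the plan with that substitution.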